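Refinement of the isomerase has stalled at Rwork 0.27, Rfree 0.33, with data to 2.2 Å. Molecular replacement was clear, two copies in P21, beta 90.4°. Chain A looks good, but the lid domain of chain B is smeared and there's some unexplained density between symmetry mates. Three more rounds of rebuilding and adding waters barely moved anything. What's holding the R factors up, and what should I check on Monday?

My best bet is pseudo-merohedral twinning. With beta at 90.4°, your lattice is nearly orthorhombic, allowing the twin law h,-k,-l. That would explain a clear MR solution followed by stalled R factors and ghost density.

On Monday, run phenix.xtriage on the data and model. A mean |L| near 0.50 is untwinned, while 0.44 or below strongly suggests twinning (0.375 is a perfect twin). Check the native Patterson too, because an off-origin peak above about 20% of the origin indicates translational NCS, which can both mask twinning and raise R factors.

If it is twinned, refine with that twin law in phenix.refine, or turn on twin refinement in REFMAC. Twin-related reflections must share free flags, so regenerate them using lattice symmetry if necessary, then reset B factors and shake the model. Expect Rfree to fall several points, but judge by the maps too, since twin refinement lowers R factors even without a better model. Remove doubtful waters and rebuild the lid from omit maps, as model bias will be stronger.

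If the L-test is normal, suspect the space group next. Reprocess in P1 and run POINTLESS and Zanuda, since the crystal could be orthorhombic with one copy, or you may have chosen the wrong unique axis. Twinning also mimics higher symmetry, so accept orthorhombic only if it refines at least as well. While reprocessing, inspect the images for split spots, streaks and ice rings.

The third possibility is missing or misplaced protein. If the unexplained density is continuous and the packing leaves room, search for another copy with A and B fixed. Otherwise, delete lid B, refine with TLS and torsion NCS restraints, and see whether it returns in another position. A mobile lid alone is unlikely to account for these R factors.

Should none of this help, collect from a few smaller crystals or the ends of a large one, since twin fraction and lattice disorder often vary.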